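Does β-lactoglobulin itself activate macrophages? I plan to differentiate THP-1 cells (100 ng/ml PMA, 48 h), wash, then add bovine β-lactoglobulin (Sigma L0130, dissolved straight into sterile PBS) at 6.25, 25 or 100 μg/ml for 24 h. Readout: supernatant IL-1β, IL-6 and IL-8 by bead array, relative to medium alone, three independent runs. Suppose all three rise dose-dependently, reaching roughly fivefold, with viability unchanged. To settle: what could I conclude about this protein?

Let's start with what the beads measure: cytokines, whatever provoked them. Our PMA-treated THP-1 cells release all three in response to endotoxin, at roughly 0.01 to 1 ng/ml and above. We are adding a milk-derived protein with no endotoxin removal, and sterile PBS does nothing about what is already in the powder.

How much would we need? At 100 μg/ml protein, just ten parts per million by mass gives 1 ng/ml LPS, which is entirely plausible for this material. Now let's imagine the protein is completely inert. The contaminant still rises with dose, all three cytokines climb, and viability holds. Medium alone cannot expose this, and every run repeats it.

So we could conclude that this preparation activates the cells, but not that β-lactoglobulin does, and endotoxin is the likelier cause. We should measure endotoxin with a spike-recovery check, deplete it, and retest at matched protein concentrations beside an LPS dose matching the original contamination. TLR4 inhibition would support the diagnosis, though it cannot separate LPS from a protein acting on the same receptor. Adding LPS back to the cleaned protein checks that cleanup residues aren't suppressing the cells. We should expect most or all of the response to disappear after depletion.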